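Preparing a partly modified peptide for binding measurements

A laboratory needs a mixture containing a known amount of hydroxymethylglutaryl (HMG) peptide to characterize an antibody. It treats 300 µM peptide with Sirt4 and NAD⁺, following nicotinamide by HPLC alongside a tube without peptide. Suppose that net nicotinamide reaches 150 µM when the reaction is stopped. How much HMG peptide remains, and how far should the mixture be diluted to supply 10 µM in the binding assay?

The dilution depends on how much of the nicotinamide represents deacylation. Sirtuins release nicotinamide before removing the acyl group, and HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ while the peptide stays modified. Although it is a good substrate, expect only about 40% of the nicotinamide to correspond to product. Counting one for one, which works for acetyl peptide, overstates product about 2.5-fold. The tube without peptide cannot reveal hydrolysis that the peptide triggers.

Because the binding assay needs an accurate concentration, measure the peptide itself.

1. Quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid.
2. Quantify modified and deacylated peptide against standards by reverse-phase HPLC or LC-MS, allowing for the twofold dilution.
3. Confirm that substrate loss matches product formation.
4. Using nicotinamide from the same reaction and interval, calculate the coupling fraction: f = deacylated peptide formed / blank-corrected nicotinamide released.
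5. Run an acetyl peptide control, which should give f near 1. If it also falls short, examine calibration and peptide recovery first.
6. Base the dilution on the measured HMG peptide. For later estimates under the same conditions, use remaining substrate = starting peptide − f × nicotinamide.

For planning, take f ≈ 0.4. Product is then about 0.4 × 150 = 60 µM, leaving 240 µM HMG peptide and calling for a 24-fold dilution. Simply subtracting nicotinamide would suggest 150 µM remaining and a 15-fold dilution. That would deliver about 16 µM where 10 µM was intended, making the antibody appear to bind more tightly than it does.

The value 0.4 rests on limited evidence and may change with sequence or conditions, so replace it with your own measurement. Do not extend it to other sirtuins, other acyl groups or whole proteins without testing.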